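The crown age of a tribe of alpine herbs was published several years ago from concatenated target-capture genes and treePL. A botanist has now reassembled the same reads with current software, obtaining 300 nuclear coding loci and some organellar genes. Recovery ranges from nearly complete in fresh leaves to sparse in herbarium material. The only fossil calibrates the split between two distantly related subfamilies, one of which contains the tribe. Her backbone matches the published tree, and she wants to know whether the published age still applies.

The only calibration lies far outside the tribe, so time must be carried to the crown through estimated branch lengths. Let the calibrated node have age T and depth D, and let the crown have depth d, with both depths in substitutions per site. The rate is about D/T, which makes the crown age roughly T × d/D. Penalized likelihood lets rates vary, but this dependence remains.

Now consider where the depths come from. D relies on divergent sequences, which are the hardest to align. The depth d relies partly on herbarium fragments, whose errors can lengthen tips. If processing reduces D by a fifth and leaves d alone, the age rises by a quarter with no change in relationships. Resampling sites or genes merely scatters estimates around the ratio that the pipeline produced. Neither matching backbones nor narrow intervals can therefore confirm the old age.

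The procedure follows from this.

1. To expose alignment effects, she reproduces the original pipeline and aligns identical loci and samples in at least two sound ways, including by codon.
2. To expose filtering effects, she requires roughly 15%, 50% and 80% of genes per sample, adapting these cutoffs to recovery and preserving the taxa that define d and D.
3. Holding T constant, she re-estimates branch lengths, cross-validates smoothing and dates bootstraps for every combination.
4. She dates each organellar genome separately, treating sparse, slow mitochondrial genes cautiously.
5. Where intervals are disjoint, she compares d/D, examines outgroup alignments and long tips, alters single steps and repeats on shared taxa.
6. She varies T and the clock model for the preferred, youngest and oldest versions.
7. She tabulates all ages and intervals, prefers one on data quality, and headlines the defensible spread as a sensitivity range.

Processing can dominate the uncertainty, but too little is known to supply a correction factor. She should promise no agreement before these runs are complete.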